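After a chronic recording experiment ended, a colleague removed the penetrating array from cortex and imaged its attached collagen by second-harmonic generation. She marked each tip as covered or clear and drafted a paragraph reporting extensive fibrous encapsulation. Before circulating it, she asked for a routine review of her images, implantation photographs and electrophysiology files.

A quick sign-off could report scar around tips that had none while they were recording. Native pia also produces second-harmonic signal, and removal can drape it across much of an array.

The most useful addition is a comparison of vessels. She should trace any visible from the tip side, flip the tracing to correct for the mirrored view, and lay it over the pre-insertion cortex at the array's known position and orientation. Shared paths indicate original pia, though they cannot exclude accompanying scar. As the technique has scarcely been tested, she should also confirm that moving or turning the tracing worsens the fit.

Pia over tips could also mean that they never went through it. Large spikes from those electrodes, continuing late into the implant, favour penetration followed by displacement at removal. Poor recordings leave both explanations standing.

Her paragraph should distinguish pial, probably fibrotic and unresolved tissue, with pia omitted from fibrosis totals. If no vessels are visible, she can report only collagen-rich adherent tissue of undetermined origin and position in vivo.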